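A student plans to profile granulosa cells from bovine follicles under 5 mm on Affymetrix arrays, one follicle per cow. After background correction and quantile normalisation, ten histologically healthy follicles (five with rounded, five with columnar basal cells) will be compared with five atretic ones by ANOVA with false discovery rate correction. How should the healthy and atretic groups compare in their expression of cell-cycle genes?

Let's start with the biology. Granulosa cells in healthy small antral follicles are dividing, while those in atretic follicles withdraw from the cycle and die. Now suppose our arrays pass every quality check and still give the wrong comparison. Where could that have happened?

Working backwards, we first meet quantile normalisation, which forces every array to have the same intensity distribution. If dying cells lose much of their RNA across the board, we won't see that loss. To hide or reverse our result, though, the other transcripts would have to fall as far as the cell-cycle ones, or further. That is unlikely, because mitotic transcripts are short-lived and are specifically shut off when cells stop dividing. Normalisation may alter the fold changes, but it should preserve their direction.

One step earlier, we have the cells we actually collected. Histology grades the follicle but doesn't tell us what entered the tube. Dead cells contribute little intact RNA, so an atretic sample mostly represents survivors, perhaps with a little theca. Could those survivors erase the difference? They would need to cycle about as actively as healthy granulosa cells, yet proliferation falls as atresia progresses. Some residual division would narrow the gap, and modest thecal contamination would be unlikely to close it.

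Finally, we have pooled rounded and columnar follicles, which may grow at different rates. That could widen the healthy group's variance, but both types are proliferating, so their difference should be smaller than the change with atresia.

We should therefore expect higher cell-cycle gene expression in the healthy group, with coordinated decreases in atretic follicles for genes such as CCNB1, CCND2, CDK1, TOP2A, PCNA and the MCM family. Arrest genes such as CDKN1A may move the opposite way. Not every gene will pass the false discovery threshold, but the plan should reveal the overall pattern.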